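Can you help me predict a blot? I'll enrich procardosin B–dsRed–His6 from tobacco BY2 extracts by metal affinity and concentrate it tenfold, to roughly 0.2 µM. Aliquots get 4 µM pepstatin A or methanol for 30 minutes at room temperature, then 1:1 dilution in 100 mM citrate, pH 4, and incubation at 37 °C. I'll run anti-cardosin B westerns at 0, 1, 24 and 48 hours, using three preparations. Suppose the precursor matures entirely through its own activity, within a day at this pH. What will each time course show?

The methanol samples should mature, while the pepstatin samples should stay essentially as precursor through 48 hours, in all three preparations. Both will start with the large procardosin B–dsRed band. With methanol, expect precursor and probably some intermediates at 1 hour, then little or no precursor at 24 and 48 hours. It will be replaced by mature enzyme, usually seen as a heavy chain of roughly 34 kDa, with the light chain visible only if your antibody recognises it.

Could enough activity escape pepstatin to process the protein over two days? After dilution, you have 2 µM inhibitor and about 0.1 µM enzyme, so even filling every active site leaves about 1.9 µM free. Pepstatin binds cardosin-type aspartic proteases with roughly nanomolar affinity at acidic pH, which leaves on the order of 0.1% of the activity. A conversion that normally takes hours would then take months. Pepstatin is also stable enough for this incubation and is not consumed by the enzyme. Even if the prosegment limits binding during preincubation, the inhibitor is already present in excess when acid exposes the active site.

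A faint intermediate might appear in the late pepstatin lanes, but the contrast at 24 and 48 hours should be clear, with mature enzyme in the controls and a strong precursor band with inhibitor.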